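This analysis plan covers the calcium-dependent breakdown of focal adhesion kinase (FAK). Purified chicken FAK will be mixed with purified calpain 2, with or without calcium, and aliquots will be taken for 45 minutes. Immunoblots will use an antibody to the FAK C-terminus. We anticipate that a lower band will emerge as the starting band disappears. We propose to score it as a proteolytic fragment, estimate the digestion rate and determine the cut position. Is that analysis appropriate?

Yes, and it will proceed as proposed. A growing C-terminal band needs extra scrutiny when it comes from stressed cells. Mouse embryonic fibroblasts given etoposide, for example, lose FAK while making the look-alike protein FRNK from a separate transcript. There, one must ask whether the band appears in cells lacking FAK. This reaction has only purified substrate and protease, with no means of making protein, so a smaller FAK band that forms during incubation is a cleavage product.

1. We will stop each aliquot in hot SDS sample buffer containing EDTA and compare it with time-zero, calcium-free and enzyme-free controls.
2. We will measure both bands within the linear detection range and express intact FAK as a fraction of its starting signal.
3. We will estimate the initial digestion rate from the early, linear part of its decline.
4. We will transfer a larger digest to PVDF and identify the fragment's N-terminus by Edman degradation.

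We will report the band as a calpain product and assign the cut to the bond immediately before its first residue.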